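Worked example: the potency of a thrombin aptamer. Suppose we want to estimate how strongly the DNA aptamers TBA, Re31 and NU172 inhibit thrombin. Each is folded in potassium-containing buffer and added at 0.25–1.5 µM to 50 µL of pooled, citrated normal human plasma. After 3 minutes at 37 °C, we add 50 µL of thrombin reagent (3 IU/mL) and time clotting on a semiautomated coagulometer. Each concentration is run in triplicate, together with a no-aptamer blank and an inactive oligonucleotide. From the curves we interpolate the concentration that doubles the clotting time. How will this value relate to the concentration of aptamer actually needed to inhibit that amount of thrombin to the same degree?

Reading potency from a thrombin time assumes that the added inhibitor is available to thrombin. That suits inhibitors such as hirudin, which strongly prefer the active enzyme to its precursor. These aptamers recognise exosite I, however, and prothrombin carries an immature form of that site which also binds them.

This competition matters if prothrombin is comparable in concentration to the aptamer and binds at those concentrations. Plasma contains roughly 1.4 µM prothrombin, or 0.7 µM after mixing, whereas the added thrombin is roughly 15 nM in the cuvette. Prothrombin is therefore in about fiftyfold excess and matches the aptamer range. Even with weaker, submicromolar affinity, it can sequester much of the dose during preincubation. The blank and inactive oligonucleotide cannot reveal this. Nuclease degradation over three minutes should be minor by comparison.

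The interpolated value will therefore overestimate the free aptamer concentration needed, plausibly severalfold, in addition to the twofold dilution if concentrations refer to the plasma before reagent addition. It remains a valid apparent potency in plasma, but differences in prothrombin binding could distort the ranking. Repeating the titration in prothrombin-depleted plasma or matched purified fibrinogen, with and without prothrombin added back, would measure the shift for each aptamer.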